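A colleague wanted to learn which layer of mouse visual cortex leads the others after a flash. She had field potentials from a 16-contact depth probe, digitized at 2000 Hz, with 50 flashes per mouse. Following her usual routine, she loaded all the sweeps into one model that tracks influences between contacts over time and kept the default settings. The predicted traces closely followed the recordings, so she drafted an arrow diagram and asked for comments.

Review: Matching traces cannot vouch for those arrows. Your script runs a General Linear Kalman Filter across all sweeps together, with adaptation constants of 0.02. At this sampling rate, that can create enough false links to bury the leading layer.

Please keep the constants, refit sweep by sweep, and average the resulting squared partial directed coherence. Spurious links should shrink, at the price of delayed peaks. If you retain the pooled fit, antialias, downsample to 500 Hz and quarter the order. Support for these settings is limited, so check the leader against known thalamic input layers.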